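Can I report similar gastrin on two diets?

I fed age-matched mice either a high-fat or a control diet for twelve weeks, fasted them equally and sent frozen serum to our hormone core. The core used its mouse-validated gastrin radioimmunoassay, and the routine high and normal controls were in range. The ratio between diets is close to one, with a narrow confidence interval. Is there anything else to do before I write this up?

**Best answer:** First establish whether the assay can detect raised gastrin in mice. Yours can, because it is a mouse-validated radioimmunoassay and its routine controls passed. Trouble arises when people borrow a human ELISA, which may give flat mouse readings despite an excellent standard curve. They need sera from known hypergastrinaemic animals before believing a negative. You have no need for extra animals or a second assay. Write up the geometric mean ratio with its Welch interval, calculated on logged values, and state the age and fasting period to which it applies.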